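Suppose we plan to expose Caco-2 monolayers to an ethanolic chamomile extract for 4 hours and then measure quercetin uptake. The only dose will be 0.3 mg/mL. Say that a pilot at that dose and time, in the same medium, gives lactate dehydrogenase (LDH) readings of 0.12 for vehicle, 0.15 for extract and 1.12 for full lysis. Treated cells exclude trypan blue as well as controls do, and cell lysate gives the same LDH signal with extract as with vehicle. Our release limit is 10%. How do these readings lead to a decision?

Start with what produces the signal. A well reads B + kfT, where B is the vehicle background, T is the additional signal from lysing all the cells, f is the fraction of that enzyme released by treatment, and k describes any effect of the extract on the assay.

The vehicle well reads B, and the fully lysed well reads B + T. Subtracting and dividing gives:

(treated − vehicle) / (lysis − vehicle) = kf.

The lysate reads the same with and without extract, so k is 1 and the ratio measures release directly. It comes to 100 × (0.15 − 0.12) / (1.12 − 0.12) = 3%. Trypan blue independently agrees that the membranes are intact.

Trouble arises when such a result is used to approve other doses, since a plant extract can look harmless at a high concentration and cause leakage at lower ones. Here, f was measured at the only dose and exposure time that will be used, so nothing is being extrapolated.

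Release is comfortably under 10%. Go ahead with 0.3 mg/mL for 4 hours.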